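Immunologists might reasonably assume that waiting longer lets a response build. But sooty mangabey blood cells given inactivated virus release interferon-alpha early and wind down sooner than macaque cells. Staining reveals only what is retained after secretion is blocked, so a delayed block makes a short response resemble a missing one.

More generally, a late reading confounds the size of an effect with its duration, and duration can differ between species. The following case applies this idea.

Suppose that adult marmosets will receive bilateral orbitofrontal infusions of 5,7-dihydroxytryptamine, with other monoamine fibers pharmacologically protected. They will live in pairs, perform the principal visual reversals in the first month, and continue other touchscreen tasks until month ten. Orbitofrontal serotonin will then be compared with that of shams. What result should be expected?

The intervention happens once, and the tissue has many months to compensate before it is examined. Serotonin loss is the counterpart of the interferon pulse, and the final assay is the delayed block. It will probably understate the depletion present during reversals, making an effective lesion seem weak.

The analogy cannot supply a number. In rats, orbitofrontal serotonin is roughly 80% depleted at three weeks and can reach sham levels by about three months, whereas medial prefrontal serotonin recovers incompletely. Marmosets can recover too, but the rat timetable cannot be assumed.

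Be prepared, therefore, for a small deficit or none, and do not reject animals for normal terminal values. Pilot the timing at the intended dose. Because a tissue assay cannot be repeated like a blood draw, verify the procedure in a separate, identically infused cohort with its own shams. Power that comparison on the pilot's early deficit and variance, and collect the tissue when the principal reversals begin.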